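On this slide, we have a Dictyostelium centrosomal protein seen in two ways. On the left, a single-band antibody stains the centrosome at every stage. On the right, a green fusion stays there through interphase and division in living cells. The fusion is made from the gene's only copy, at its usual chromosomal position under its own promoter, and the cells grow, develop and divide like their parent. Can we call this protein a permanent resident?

Yes, we can. You would hesitate if the green protein were overproduced, because surplus protein can sit where it normally only visits, and a cross-reacting antibody could appear to confirm it. But look at where this fusion comes from. The cell's own locus controls its production, and the line is healthy. We are already watching the protein under native regulation, and that observation holds whatever else the antibody might bind. Some proteins, particularly structural ones, really do stay. Take the movie at face value and report residence throughout the cycle.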